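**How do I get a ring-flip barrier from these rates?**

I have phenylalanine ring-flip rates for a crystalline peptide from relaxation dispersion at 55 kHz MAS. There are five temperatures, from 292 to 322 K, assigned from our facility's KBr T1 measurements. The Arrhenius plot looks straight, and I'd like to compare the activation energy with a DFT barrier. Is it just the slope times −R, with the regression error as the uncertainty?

Yes, Ea is −R times the slope of ln k against 1/T, but your largest error may be in T, and the regression won't reveal it. Around ambient temperature, KBr T1 can make an interval look 50% wider than it is, even when it reproduces the programmed steps. Your plot would still look straight, with a barrier roughly a third too low.

T1 varies by just 0.5% per kelvin there, and most of your points exceed its calibrated limit of about 296 K. The shift of the very same bromine line can give a temperature some 10 K different. Not everyone finds such gaps, so measure your own before changing any numbers.

1. Return to your five settings, with 55 kHz spinning and the original gas flows.
2. Collect both ⁷⁹Br observables. Solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ (seconds and kelvin). Convert the shift in ppm with T = T_ref − (δ − δ_ref)/0.025, correcting for field drift and taking the reference at a known temperature while spinning slowly.
3. Make the deciding measurement on a sealed rotor of neat methanol. With Δ as the ppm gap between its two peaks, T = 409.0 − 36.54Δ − 21.85Δ², valid over about 180–330 K. If your crystals are wet and contain DSS, you can use T ≈ 96.9(7.83 − δ) for water instead, provided you can distinguish it from additive hydroxyls.
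4. Ask separately whether the temperatures agree and whether the spans do. Take the proton scale when a second method confirms its span to 1–2 K. Don't blend in a dissenting scale.
5. Refit, naming your thermometer and the disagreements. Without any agreeing pair, calculate Ea on each scale and compare that whole range with DFT.

Remember that a substitute rotor cannot show how much your spin locks heat the peptide itself.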